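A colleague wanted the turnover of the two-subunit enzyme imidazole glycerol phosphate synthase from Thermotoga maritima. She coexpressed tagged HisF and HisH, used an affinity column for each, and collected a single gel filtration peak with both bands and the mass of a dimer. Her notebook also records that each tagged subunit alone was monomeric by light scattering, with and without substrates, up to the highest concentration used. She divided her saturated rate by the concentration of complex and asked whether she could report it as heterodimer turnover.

Most people would divide the rate by the concentration of purified complex, as she did, and here that is correct.

That calculation misleads when one subunit forms a stable homodimer that competes with a weak heterodimer. EGF-bound EGFR/HER2, for example, can remain roughly half EGFR homodimer despite complementary coiled coils, affinity purification on both subunits and gel filtration. In that situation, composition has to be measured before activity is assigned. Replacing EGFR's dimerization arm then helps separate the contributions, since it disrupts the homodimer while preserving HER2 binding and phosphorylation.

Her light scattering rules out that cause. Each subunit stays monomeric by itself at the relevant concentrations, even with substrates present, so there is no homodimer to travel with the complex. A peak of dimer mass containing both proteins can be read as HisF/HisH.

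She needs no mixture correction or interface mutants. She should divide the saturated initial rate by the molar concentration of complex and report it as heterodimer turnover, together with the temperature, buffer and replicate error.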